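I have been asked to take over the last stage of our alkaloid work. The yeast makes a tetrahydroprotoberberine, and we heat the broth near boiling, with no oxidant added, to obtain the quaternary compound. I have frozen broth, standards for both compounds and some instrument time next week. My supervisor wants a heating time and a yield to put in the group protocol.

Ordinarily I would follow the starting material, stop when it was mostly gone and blame any shortfall on decomposition. That fails here because the substrate vanishes well before the oxidation is complete. I could be throwing away intermediates that only need more time. A day and a half at 98 °C can deliver about four times what four hours does.

So the product has to set my clock. I will thaw one batch, cap replicate aliquots with the same headspace, and take them off at 0, 4, 12, 24, 36 and 48 hours. The protocol gets the earliest time after which many more hours bring no gain beyond replicate error. If the curve is still rising, I keep going.

For yield, I will subtract the unheated product concentration from the plateau value and divide by starting substrate, all in molar units. Borrowing a figure is unsafe when broths range from roughly a third to 80%. The intermediate explanation is also unproven, so I will check whether late product growth exceeds the substrate used up meanwhile.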